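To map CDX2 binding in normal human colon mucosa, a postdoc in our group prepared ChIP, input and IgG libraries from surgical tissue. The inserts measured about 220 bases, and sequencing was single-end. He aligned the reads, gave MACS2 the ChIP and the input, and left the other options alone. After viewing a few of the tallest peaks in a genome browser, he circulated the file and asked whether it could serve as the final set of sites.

The file is not ready, because the tallest peaks would probably appear under any settings. What needs checking is whether the input has added a mass of weak calls beneath them.

MACS2 uses the larger of a genome-wide rate and local rates as its background. Supplying a control switches the source of the local rates from the ChIP's own 10 kb neighborhood to the control. Where that library is thin or uneven, ordinary ChIP background can become significant, and the list can grow to several times its size.

He should make three runs, using input, IgG and no control, all with `--nomodel --extsize 220 -q 0.05 -g 2.7e9`. Fixing the length also prevents a poor automatic estimate from inflating the calls. After blacklist filtering, he should count and intersect the lists, distrusting any control that multiplies the total. Repeating with `-q 0.01`, and separately with `-g 2.45e9`, will show whether many calls sit near the threshold.

The choice then rests on examining the common peaks and each run's exclusive peaks as separate sets. A convincing set has summits well above the adjacent ChIP coverage and carries the CDX2 motif more often than matched random regions do. Pooled quality scores can conceal a bad set.

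If a control's additions are mostly flat and lack motif enrichment, he should adopt the no-control list and delete sites where the control shows an obvious matching pileup. If the control mainly removes artifacts or adds convincing sites, he should retain it. The final file should still contain established targets such as SI, and every run's count should accompany it.

This advice rests on little evidence and does not mean controls are generally harmful. If he moves on to tumors with amplifications or to broad histone marks, a good input will remain important.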